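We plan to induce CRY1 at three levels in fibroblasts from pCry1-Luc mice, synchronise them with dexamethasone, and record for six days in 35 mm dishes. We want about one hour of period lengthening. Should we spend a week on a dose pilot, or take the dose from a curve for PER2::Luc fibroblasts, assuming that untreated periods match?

Best answer: Your curve would come from cells in which a working component carries a label, and be applied to cells in which it doesn't. Labels can disturb partnerships without any obvious sign. For instance, the bacterial shell proteins CcmK3 and CcmK4 seem to associate only weakly when both are tagged at the C-terminus, for reasons that remain unclear.

In your case luciferase sits on PER2, a binding partner of CRY1. If that blunts the response, the borrowed dose will overshoot.

In suprachiasmatic slices, induced CRY1 lengthens period up to about twice as much with pCry1-Luc as with PER2::Luc, despite similar baselines, and works at a dose that looks inactive in the fusion line. The fusion isn't proven responsible, and in fibroblasts this is only a suspicion, so run the pilot. Give both lines vehicle and all three levels, including any supposedly inactive one, using one vector batch. Then read your dose from the pCry1-Luc curve.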